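A worm biologist would naturally assume that when neurons release more of a glowing peptide, the cells that mop it up will brighten. They may not, probably because they digest it and also receive a steady supply from unstimulated neurons. Watching the stimulated neurons fade is more informative, though indirect.

Any measure fed by many sources can make an upheaval in a few look like a ripple.

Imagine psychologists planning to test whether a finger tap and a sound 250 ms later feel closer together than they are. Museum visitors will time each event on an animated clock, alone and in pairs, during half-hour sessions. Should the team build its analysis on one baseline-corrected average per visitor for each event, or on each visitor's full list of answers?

An average collects from many trials as the worm's cells collect from many neurons, muffling the exceptional ones. Here the exceptions are moments when a visitor times the wrong event. One such lapse in 25 moves each average about 10 ms toward the other. Where the biologist risks overlooking release, the psychologists risk discovering a subtle illusion that isn't there.

They need the full lists, since averages cannot tell lapses from true perceptual binding. Lapses cannot be watched as neurons can, and deleting odd answers might discard real effects. The team should fit each visitor's answers to rival models: nothing changes, the events are occasionally swapped, or the brain pulls them together when it infers a cause. They should compare the fits, allowing for model complexity, before attributing any shift to perception.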